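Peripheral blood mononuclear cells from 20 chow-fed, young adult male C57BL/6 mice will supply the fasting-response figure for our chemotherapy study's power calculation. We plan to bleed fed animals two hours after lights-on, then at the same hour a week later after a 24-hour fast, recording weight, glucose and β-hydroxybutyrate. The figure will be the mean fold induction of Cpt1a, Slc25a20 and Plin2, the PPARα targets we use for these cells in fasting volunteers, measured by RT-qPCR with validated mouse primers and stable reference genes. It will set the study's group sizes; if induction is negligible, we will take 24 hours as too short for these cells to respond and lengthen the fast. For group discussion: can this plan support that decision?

The decision requires that the mice really fast, that the measurement is reliable, and that these three transcripts report fasting in mouse blood cells. The first two are well covered. Weight, glucose and β-hydroxybutyrate will document the fast, while validated primers and stable references support the qPCR. Sampling at the same hour controls circadian phase, and two hours after lights-on follows the night's feeding. A week should allow substantial recovery from a small bleed, and twenty pairs should reveal a sizable induction.

The third requirement rests on experience in human volunteers. Validated mouse primers show that the transcripts can be measured, but not that fasting induces them in these cells. Their responsiveness in mouse liver does not settle it either, since leukocytes have far less PPARα, and regulation can differ between species. The cell mixture also differs, with mouse mononuclear cells much richer in B cells. Fasting moves monocytes and lymphocytes out of the circulation as well, so the two bleeds may sample different populations. The panel could therefore stay flat even while the cells respond in other ways.

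That matters because the plan gives a flat result only one explanation, and it is an unlikely one. A 24-hour fast is far more severe for a mouse than for a person. By then, liver glycogen should be largely spent, and fatty acids and ketones should have been elevated for hours. Negligible induction in a ketotic mouse would point more toward an unsuitable readout than an insufficient fast. Lengthening the fast would add considerable stress to animals facing chemotherapy, with little reason to expect it to rescue the markers.

Clear induction would give a usable estimate, together with its variance, for a study with this same endpoint. The metabolic measurements, however, cannot turn a negative result into evidence that the cells need longer.

The plan therefore cannot support the decision as written. I would keep the fast at 24 hours, drop the rule to lengthen it, and run the paired bleeds as a test of whether the panel transfers to mice. If the animals are ketotic but the panel is flat, establish a responsive mouse readout before setting group sizes.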